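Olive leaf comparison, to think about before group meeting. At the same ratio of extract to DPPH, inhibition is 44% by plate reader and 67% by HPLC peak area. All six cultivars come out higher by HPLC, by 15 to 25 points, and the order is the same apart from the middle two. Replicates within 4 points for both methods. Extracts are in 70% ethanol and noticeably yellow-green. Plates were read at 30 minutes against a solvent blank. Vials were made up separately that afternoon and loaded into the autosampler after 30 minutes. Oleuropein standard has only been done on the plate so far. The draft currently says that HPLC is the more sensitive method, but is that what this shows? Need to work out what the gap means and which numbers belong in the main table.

No, this doesn't show greater sensitivity, which would need detection limits. My best bet is that extract colour adds absorbance at 517 nm, which a solvent blank misses, so the plate underestimates inhibition. The vials also kept reacting in the autosampler queue, so I should check whether the gap grows with injection order. And a water-rich gradient can itself consume DPPH, inflating inhibition by taking a similar area from both control and sample.

To separate these, I'll split one mixture, with matched DPPH controls, and read and inject at 30 minutes, adding extract-only wells. Whatever those wells correct is colour, and any fall in the HPLC value points to timing or preparation. Colourless oleuropein goes through both methods too. A gap there would suggest loss during the run or residual absorbance from reduced DPPH. I'll also inject a DPPH-only concentration series. A clearly negative intercept points to loss, in which case I'll calculate inhibition from concentrations within the linear range.

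Blank-corrected plate values belong in the main table, with time-matched HPLC in the supplement, swapping them only if the gap persists after accounting for any loss. I'll treat the middle two cultivars as tied.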